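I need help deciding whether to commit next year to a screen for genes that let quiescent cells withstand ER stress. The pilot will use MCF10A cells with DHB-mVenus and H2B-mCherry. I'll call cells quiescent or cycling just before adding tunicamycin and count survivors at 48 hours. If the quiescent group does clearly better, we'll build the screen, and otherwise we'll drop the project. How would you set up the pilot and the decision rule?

Your rule could cancel a sound project. In MCF10A cells, stress rapidly drives between about a fifth and most of the cycling population into CDK2-low quiescence, and unfolded-protein stress is among the triggers. Those cells may become protected while still counted as cycling, so a tie would not justify stopping. Run the pilot this way.

1. Plate wild-type and p21-knockout reporter cells subconfluently, with tunicamycin and vehicle wells for each. Knockouts lack spontaneous quiescence, and genotype is a grouping that treatment cannot change.
2. Acquire images every 12 minutes for 16–24 hours. Replace half the medium with 2× drug or vehicle, and film for another two days.
3. Extract cytoplasmic/nuclear DHB-mVenus for the entire movie. This is the step that matters most, since it shows conversion whether or not quiescence protects.
4. Set aside lineages that were quiescent at dosing. Among the rest, converters are those whose daughters stay at or below 0.5 from 3 hours after anaphase, or whose ratio sinks below 0.6 without mitosis. The remainder are persistently cycling.
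5. Score H2B condensation without division as death, close each lineage at its last member's death, and plot a Kaplan–Meier curve per class. Expect the persistent class to lie below both others.
6. Choose a fixed time after dosing, classify the lineages alive then, and count only later deaths. Cells killed before they can convert otherwise land in the persistent class, which may exaggerate the converters' lead. If that lead disappears, leave conversion out of your rationale.
7. Compare genotypes. Knockouts rarely die in vehicle and survive stress substantially worse than wild type. That supports protection by quiescence, though p21's effects on apoptosis could explain it instead.

Commit to the screen if already quiescent lineages outlast persistent cyclers and the knockouts show excess death under tunicamycin, even if your original two groups tie.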